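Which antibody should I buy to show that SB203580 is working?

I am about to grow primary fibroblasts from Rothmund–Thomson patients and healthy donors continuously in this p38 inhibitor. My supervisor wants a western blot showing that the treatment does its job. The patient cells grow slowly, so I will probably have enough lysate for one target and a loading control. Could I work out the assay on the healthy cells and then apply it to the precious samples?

Most people would choose phospho-HSP27 (Ser82) and validate it on the healthy cells, but it can pass that test and still mislead you. In Rothmund–Thomson fibroblasts, the band may not weaken at all when p38 is blocked. Other kinases can modify that serine, although nobody has established what maintains it here. Phospho-p38 won't help either, because SB203580 stops the enzyme from working without necessarily stopping its phosphorylation.

Buy an antibody to total MK2. This protein is phosphorylated by p38 itself and migrates more slowly once activated. For each strain, load vehicle and drug samples from young, cycling cultures side by side. Get good separation at 45–50 kDa, and avoid actin or tubulin as loading controls because they run too close.

You want two bands with vehicle and just the bottom one with drug. A single band with vehicle settles nothing, while a top band that survives treatment calls for checking your compound and schedule.

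The HSP27 problem rests on sparse, qualitative evidence, so compare both markers if you ever have spare lysate.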